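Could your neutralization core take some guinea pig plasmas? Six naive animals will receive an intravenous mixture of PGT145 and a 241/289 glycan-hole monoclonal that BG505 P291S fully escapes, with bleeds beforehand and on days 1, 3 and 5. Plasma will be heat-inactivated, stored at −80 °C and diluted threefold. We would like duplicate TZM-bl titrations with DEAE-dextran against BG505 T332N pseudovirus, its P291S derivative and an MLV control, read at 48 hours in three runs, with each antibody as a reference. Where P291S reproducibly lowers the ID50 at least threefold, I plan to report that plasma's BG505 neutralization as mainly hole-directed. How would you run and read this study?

TZM-bl luminescence falls whenever entry is blocked or the cells are harmed, so the first question is whether guinea pig plasma could lower it without either antibody. Heat inactivation deals with complement, while the prebleeds and MLV would reveal toxicity, anticoagulant effects or other nonspecific inhibition. The animals are naive, and five days is too short for a meaningful antibody response of their own to complicate matters.

A more specific risk is that P291S, which restores the glycan site at 289, could also change sensitivity to PGT145. A lower titre would then be wrongly credited to the hole antibody. However, PGT145 binds the distant trimer apex, and its reference curves on both viruses test this directly. They would also expose a general sensitivity difference between the stocks in DEAE-dextran. Incomplete escape could hide hole-directed activity, but escape is stated to be complete.

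The remaining question is whether a threefold drop means "mainly". If the hole antibody contributed nothing, PGT145 would neutralize both viruses similarly and the ratio would be near one. If the activities add, a threefold drop leaves about a third attributable to PGT145 and roughly two thirds to the hole antibody. Strong synergy could blur that split, but there is little reason to expect it between these separate sites. PGT145 can also mask a real hole-directed contribution, so a smaller shift would not establish absence, but the proposed claim does not depend on that. Different clearance rates may move the ratio between days, which would be a true change in the plasma.

None of these risks is likely to mislead with the controls already included, and the study should go ahead as planned. With inactive prebleeds and MLV controls, and comparable PGT145 curves on both viruses, a reproducible drop of at least threefold supports reporting that plasma's BG505 T332N neutralization as mainly hole-directed with good confidence.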